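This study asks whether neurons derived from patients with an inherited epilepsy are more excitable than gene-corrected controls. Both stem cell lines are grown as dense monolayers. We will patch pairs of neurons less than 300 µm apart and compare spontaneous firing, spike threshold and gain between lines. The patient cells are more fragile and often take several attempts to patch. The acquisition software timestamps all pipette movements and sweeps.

The extra attempts in the patient line matter, because each is a mechanical stimulus. Approaching and sealing can send a calcium wave through neighboring neurons and raise their excitability for minutes. Recording immediately could therefore make a handling difference look like a disease phenotype.

We will define time zero as the latest seal or failed approach in the field. For both lines and both cells of a pair, the analysis window will open 10 minutes later, with spontaneous firing collected before current steps. Earlier data, including cell-attached spikes, will be excluded from the comparison. Neither a bath-filled pipette nor steady input resistance will earn an exemption, since the effect occurs with both.

This interval derives from sparse evidence in rat cortical cultures, so we will verify it in each human line. In pilot pairs, we will measure a recovered cell before its neighbor is sealed and 2, 5 and 10 minutes afterward. Cells that slowly depolarize during the approach will be analyzed separately. If threshold and gain have not returned, or minute-by-minute firing still drifts, we will lengthen the delay equally for both lines.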